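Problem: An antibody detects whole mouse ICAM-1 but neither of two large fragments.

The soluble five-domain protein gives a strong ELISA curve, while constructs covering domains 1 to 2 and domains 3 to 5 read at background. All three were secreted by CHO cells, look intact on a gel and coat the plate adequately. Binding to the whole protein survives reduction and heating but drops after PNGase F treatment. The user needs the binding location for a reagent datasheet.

Test all five domains individually, alongside the two fragments and the whole protein. Blank fragments tempt users to conclude that the epitope spans the cut. That is possible, but a single domain can bind strongly when its parent fragment does not, and sharing a CHO host does not prevent this. The pattern is known from few antibodies, so only the plate will tell you whether it applies.

Include control antibodies for each domain, ideally two, because each vouches only for its own epitope.

If a domain reacts, mutate its N-linked sites one at a time. Cover every site, whether it carries oligomannose or complex glycans. Titrate the mutants over the same range and divide each area under the curve by the wild-type area. Ratios clearly below one mark candidate contacts.

Rebuild those mutations in five-domain ICAM-1, separately and combined, and also delete the domain. Unchanged binding means that the fragment result may be incidental or that other sites compensate. Until the whole protein confirms the location, list only binding to the isolated domain.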